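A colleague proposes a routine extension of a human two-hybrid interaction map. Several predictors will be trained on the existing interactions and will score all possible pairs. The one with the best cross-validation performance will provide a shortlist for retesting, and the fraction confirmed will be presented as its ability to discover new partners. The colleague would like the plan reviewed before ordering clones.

Ranking everything together and retesting the winner is what most people would do first, but it can reward a model that proposes almost no partners. In a human map, a top performer's shortlist can consist nearly entirely of self-pairs. Its score probably benefits from self-pairs being positive about forty times as often as other pairs. Many will also confirm, so retesting leaves the problem in place.

The essential addition is to count self-pairs in every model's top list. Where all lists contain few, top-list precision needs little correction. If they are common, revise the plan as follows.

First, calculate the two base rates. For N proteins, S self-interactions and E other interactions, they are S/N and E/[N(N−1)/2].

Second, take self-pairs and training pairs out of every candidate set, and take self-interactions out of the held-out positives. Draw new top lists and recompute precision and the area under the precision-recall curve. This comparison matters most, because a model deserves credit for better partner finding only if its lead survives here.

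Third, assess the self-pair predictions by themselves, against random self-pairs and self-pairs ranked by degree, meaning the number of training interactions. The model may have real skill at this, but self-interacting proteins in the human map average about three times as many interactions as others, so degree is a necessary comparison.

Fourth, look for concentration in hubs or a few families among the remaining predictions, and compare them with a ranking by the product of the two degrees.

Fifth, select assays from the masked list, with known positive and random reference pairs alongside. This is the first thing to try for more partners, although the yield may be low or high.

Finally, report positives/(positives + negatives) for each pair type, with counts and confidence intervals, and list failed tests and autoactivators separately.

The clone order should wait for the off-diagonal ranking and be drawn from it.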